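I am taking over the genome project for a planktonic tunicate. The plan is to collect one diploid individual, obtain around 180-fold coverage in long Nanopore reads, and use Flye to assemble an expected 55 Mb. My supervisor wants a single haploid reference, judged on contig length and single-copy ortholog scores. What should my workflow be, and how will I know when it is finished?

The usual approach is to assemble, run purge_dups once and stop. Its weakness is that one pass can leave too many haplotigs, meaning extra contigs for the other allele, and deleting contigs never rebuilds those that remain. I could hand over something far more broken than these reads allow.

I'll still begin that way, and stop if duplication is low and contiguity adequate. If haplotigs persist, I have enough depth to remove their reads and assemble again. On genomes and data like mine, repeating this eventually leaves none flagged and usually lengthens contigs over the first rounds. I recommend it to myself as a working choice, since no comparison with re-purging and joining has been made.

Each round starts with purge_dups flagging haplotigs. I must look at its depth cutoffs every time, as the read set keeps shrinking. Next I use LAST and last-split to place reads uniquely on the whole assembly, with the haplotigs still present. I discard the reads that align to haplotigs and run Flye from scratch on the remainder. I save the result and go around again until nothing is flagged.

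Reaching that point doesn't identify the winner. I'll tabulate contiguity, BUSCO duplication and BUSCO completeness for every round, rule out any with an appreciable drop in completeness, and pick the best balance of the other two. Then I'll compare it, using identical measurements, with the first draft purged again but not joined. A tie goes to that draft.

Better scores wouldn't tell me why things improved. Fewer forks in the graph and loss of difficult real sequence are both untested possibilities. So I'll map the original, unfiltered reads, looking for joins without spanning reads and new regions at twice normal diploid depth. Finding them means restoring the affected reads or falling back a round or more. If I find neither, small losses remain possible, but that assembly becomes our reference.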